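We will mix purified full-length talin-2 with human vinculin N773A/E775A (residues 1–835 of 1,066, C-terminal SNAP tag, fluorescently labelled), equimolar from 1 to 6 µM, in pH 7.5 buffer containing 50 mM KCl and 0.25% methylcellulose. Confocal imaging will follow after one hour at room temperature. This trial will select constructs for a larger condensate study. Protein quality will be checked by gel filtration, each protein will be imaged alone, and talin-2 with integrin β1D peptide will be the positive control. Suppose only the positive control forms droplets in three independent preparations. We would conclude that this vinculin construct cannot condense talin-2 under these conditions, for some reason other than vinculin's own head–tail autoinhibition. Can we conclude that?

Let's see what would have to be true. If something other than vinculin's autoinhibition prevents condensation, we'd get no droplets in the mixture and droplets in the control. Could we get that same picture because vinculin was still closed?

My first worry would be the mutations. N773A/E775A weakens one of the head–tail contacts, and in full-length vinculin that wouldn't guarantee an open molecule. But this construct stops at residue 835, and the tail begins at around 880. There's no tail to fold back onto the head, or to be supplied by a neighbouring molecule, so the effectiveness of the mutations doesn't matter. The talin-binding domain at the N-terminus is still there.

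Could the assay simply be failing? The integrin peptide control would show that this talin can condense and that you can see the droplets. Gel filtration addresses gross aggregation or breakdown, and three independent preparations make a single bad batch unlikely. Higher concentrations or a longer wait might give another result, but you've limited the claim to these conditions.

Then there's talin itself, which could remain autoinhibited and keep its vinculin-binding sites buried. The truncation also removes the proline-rich linker and any tail-mediated self-association, which a condensate might need, and the SNAP tag or dye could interfere. Any of these might explain a negative result, but each is a reason other than vinculin's own head–tail autoinhibition, so each fits your wording. They would become a problem only if you named a particular cause or extended the claim to activated full-length vinculin, and you're doing neither.

So yes, if only the positive control forms droplets, you can draw that conclusion, because the missing tail excludes that mechanism. I'd run the trial as planned.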